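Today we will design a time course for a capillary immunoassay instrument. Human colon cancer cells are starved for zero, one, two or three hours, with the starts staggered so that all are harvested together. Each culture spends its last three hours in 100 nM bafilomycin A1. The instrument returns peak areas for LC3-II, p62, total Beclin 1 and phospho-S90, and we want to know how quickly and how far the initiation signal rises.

Look at time zero, since we divide everything by it. Those cells never went hungry, but they spent three hours in bafilomycin, and that can be enough to phosphorylate S90. We think of this drug as acting at the end of the pathway, yet inhibiting the vacuolar ATPase can also produce reactive oxygen species and disturb the beginning. With the starting point raised, a strong response may look shallow, however precise your instrument is.

So first, and above all, run the whole series both with and without drug. Call the phospho-S90 area divided by the total Beclin 1 area P. Plot P at each time over P at zero, using the untreated series. That is your starvation curve. You cannot recover it by subtracting a fixed amount from treated samples, because the two stimuli may not add.

Second, divide treated P by untreated P at time zero. This tells you what the drug does alone. Existing evidence is narrow and qualitative, so you need your own number.

Third, give extra fed cultures 5 mM N-acetylcysteine for an hour, followed by bafilomycin or vehicle. We expect the antioxidant to prevent the drug's peak, which would support the oxidative explanation. These remain side controls, as antioxidants may change autophagy too.

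Fourth, calculate flux at each time as treated minus untreated LC3-II, both normalized for loading. Might the drug exaggerate basal flux? Possibly, since a phosphomimetic at S90 increases autophagy, but that bias has not been shown. Compare your answer with the decline of p62 in the untreated series.

Finally, if the drug's effect approaches that of starvation, shorten the exposure until LC3-II still builds up while S90 stays near baseline. Should you distrust a peak, check that it vanishes with the S90A mutant. And test any other inhibitor or phosphorylation site before extending this reasoning to it.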